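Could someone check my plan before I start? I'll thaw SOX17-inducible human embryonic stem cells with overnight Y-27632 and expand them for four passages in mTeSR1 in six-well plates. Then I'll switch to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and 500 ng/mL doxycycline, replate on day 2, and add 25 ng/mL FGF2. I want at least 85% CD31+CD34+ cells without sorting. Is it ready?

Best answer: Your plan treats the growth stage as just a way to get enough cells. But what cells have been living in shapes how they meet the next challenge, and changing the liquid doesn't reset them. A probiotic E. coli strain can be killed by serum after growing in rich broth, yet thrive in it after minimal medium, by a mechanism nobody has established.

Your equivalent of the broth is those four passages in mTeSR1. You will probably miss your target, and could waste weeks adjusting an induction that is already sound.

Change the expansion medium first. In this particular method, several passages in albumin-free E8 give about 90% double-positive cells, while unadapted cultures give roughly 50–65%. The cause is unexplained, and the support comes from one embryonic line. Let your thawed cells recover in their old medium if necessary, then grow them in E8 for about three passages before inducing. Keep one mTeSR1 culture for the first run, and stain both on the same day, between days 5 and 8, to learn how much your line gains.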